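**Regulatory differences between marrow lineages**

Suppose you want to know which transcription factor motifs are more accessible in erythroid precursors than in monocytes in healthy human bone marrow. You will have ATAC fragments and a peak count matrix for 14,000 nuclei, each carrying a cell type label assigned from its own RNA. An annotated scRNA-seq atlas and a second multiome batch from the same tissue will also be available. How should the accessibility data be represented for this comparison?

Use the peak matrix. Gene activity, which pools accessibility by gene, is the better input when RNA labels must be transferred to healthy human marrow ATAC cells through a multiome bridge, where peaks misclassify broad types more often. These nuclei already have labels, however, so no transfer is needed.

Motif analysis depends on knowing which particular stretches of DNA are open, and pooling discards that information. Scan the peaks for motifs, score each motif's accessibility against matched background peaks, and compare erythroid precursors with monocytes under their existing labels.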